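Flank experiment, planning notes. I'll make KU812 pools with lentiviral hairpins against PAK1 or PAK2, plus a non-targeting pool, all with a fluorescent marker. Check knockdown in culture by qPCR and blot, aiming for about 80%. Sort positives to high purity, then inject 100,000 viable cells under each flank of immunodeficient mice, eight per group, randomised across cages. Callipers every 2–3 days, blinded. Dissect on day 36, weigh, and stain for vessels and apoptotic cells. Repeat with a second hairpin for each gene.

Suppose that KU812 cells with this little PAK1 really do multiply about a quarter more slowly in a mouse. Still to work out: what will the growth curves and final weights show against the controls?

PAK1 knockdown tumours should become palpable later, fall progressively behind, and weigh several-fold less on day 36, roughly an eighth to a third of control weight.

If controls reach a few hundred milligrams to a gram, that is roughly 12 net doublings from 100,000 cells. A quarter slower gives nine, an eightfold gap, or somewhat less if controls slow as they enlarge.

Could silencing or outgrowth of poorly knocked-down cells erase that? Escaping cells only regain the control rate, so they never recover lost doublings. If 10% of the sorted pool grew normally from the start, final size would be about 0.1 + 0.9/8, or a fifth of control. Even complete silencing at day 18 would leave a deficit of 1.5 doublings, nearly threefold. Hiding the effect would need most cells to recover PAK1 almost immediately, which is unlikely for sorted pools with verified, integrated hairpins.

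Eight mice per group should resolve a gap this large despite ordinary xenograft scatter. Average the two flanks per mouse and compare log volumes and weights. A similarly effective second PAK1 hairpin should give the same pattern.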